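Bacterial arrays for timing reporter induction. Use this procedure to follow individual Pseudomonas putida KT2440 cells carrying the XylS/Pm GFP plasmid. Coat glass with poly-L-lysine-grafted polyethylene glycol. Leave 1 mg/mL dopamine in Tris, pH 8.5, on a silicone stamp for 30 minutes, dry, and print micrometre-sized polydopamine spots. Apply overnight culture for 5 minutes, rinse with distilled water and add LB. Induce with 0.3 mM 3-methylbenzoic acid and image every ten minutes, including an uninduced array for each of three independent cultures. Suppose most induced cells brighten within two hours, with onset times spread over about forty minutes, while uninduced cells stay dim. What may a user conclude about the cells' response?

I first ask what makes a cell brighten. It has to transcribe and translate GFP, and the protein must then mature using oxygen. Could the polydopamine or the distilled-water rinse have killed the cells? That would have to affect most of them to undermine the result, yet dead or badly leaking cells would not sustain new protein synthesis. Since most brighten, widespread killing is excluded, although damage could explain a few nonresponders. A brief water rinse is also mild for this soil bacterium.

Could something else give the signal? Pseudomonas can make fluorescent pyoverdine, the spots may add background, and leaky expression could accumulate. But the uninduced arrays share the surface, rinse, LB and illumination, and they stay dim. The inducer itself does not fluoresce appreciably in the GFP channel. Without real induction, I would expect both sets of arrays to look alike.

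I also consider what onset measures. It is the time when mature GFP crosses a detection threshold, so it includes recovery from overnight culture, plasmid copy number and maturation. Those factors limit a mechanistic interpretation, but the differences between cells remain real. Forty minutes spans four imaging intervals, so frame timing alone cannot explain the spread.

I would conclude that most arrayed cells are alive and able to express the reporter, that they respond to 3-methylbenzoic acid within two hours, and that their detectable onset varies by about forty minutes, at ten-minute resolution. Those times describe reporter appearance under these conditions, which follows promoter activation with some delay.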